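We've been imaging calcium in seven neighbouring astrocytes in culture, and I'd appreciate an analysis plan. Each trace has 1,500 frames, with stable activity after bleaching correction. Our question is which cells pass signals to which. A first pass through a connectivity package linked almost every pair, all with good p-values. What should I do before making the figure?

First find out whether the package uses Granger causality, partial directed coherence or another linear model. Calcium responses can have thresholds and saturate, and a handful of nonlinear links can make those models invent links even among uninvolved cells. Phase-shuffled controls offer little protection.

Your priority is a second map from partial mutual information on mixed embedding (PMIME). Take one cell at a time and offer past frames from all seven as candidates, reaching back to the longest credible delay. Add the candidate that tells you most about that cell's future, given those already chosen. Repeat until the improvement is insignificant, then draw arrows from the other cells selected.

Should this map be far sparser and substantially different, trust no part of the first. Prefer PMIME unless signalling seems restricted to particular rhythms, where it can fail too. Call rhythm-specific, nonlinear signalling unresolved.

Your culture could really be densely connected, and this problem hasn't appeared consistently across labs. Check both methods on synthetic traces matching your length and spectra, with known linear, quadratic and band-limited links.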